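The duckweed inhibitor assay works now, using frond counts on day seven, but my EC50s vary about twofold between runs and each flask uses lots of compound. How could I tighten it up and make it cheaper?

I'd move to six-well plates with 8 to 10 mL per well and measure frond area from photographs on days zero, three and seven. Calculate EC50s from growth rates, which depend less on starting size and control growth than final counts do.

Twofold variation is fairly common, and the starting culture is the first thing to standardise. Use one three-frond colony per well from axenic stock, always seven days after subculture. Keep light, temperature and pH fixed, make fresh dilutions, and accept only runs where controls double within 2.5 days.

Run six concentrations in triplicate around the EC50, alongside flasks once. If the plates give higher EC50s, suspect compound depletion and renew solutions on days three and five. Including 3,5-dichlorophenol each run helps distinguish changing plant sensitivity from inhibitor stock problems.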